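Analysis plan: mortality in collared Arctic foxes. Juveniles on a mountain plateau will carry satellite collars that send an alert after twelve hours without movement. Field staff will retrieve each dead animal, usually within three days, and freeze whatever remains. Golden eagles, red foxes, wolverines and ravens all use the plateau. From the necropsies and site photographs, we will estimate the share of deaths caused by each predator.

Killing wounds may be eaten before a collar signals, so wounds alone would undercount eagle kills. We will first open the mouth, photographing and saving feathers the fox may have bitten from its attacker. After DNA swabbing, we will skin the upper neck and shoulders, even when the skull is intact. Talon punctures with hemorrhage will count as eagle predation. Identified eagle feathers inside the mouth, with no other killer indicated, will count as probable. Severed ribs alone will mean undetermined, since feeding eagles also cut ribs. Because error rates are unknown, we will report totals with and without probable cases.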